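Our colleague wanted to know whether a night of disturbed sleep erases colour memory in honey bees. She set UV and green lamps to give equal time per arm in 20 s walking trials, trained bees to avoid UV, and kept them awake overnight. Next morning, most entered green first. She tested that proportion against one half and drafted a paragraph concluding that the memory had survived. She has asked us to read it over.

The lamps were balanced on time, but memory was scored by first entry. Bees tend to remain in UV, so equal time usually leaves it dim enough that roughly two thirds choose green first without training. Her result could therefore arise with no memory at all. That baseline may vary between setups, so she should measure it in untrained bees given the same light exposure and sleep disturbance, then compare first entries and occupancy each second. Rested trained and untrained groups would isolate the sleep effect. Next time, she should calibrate on first entry.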